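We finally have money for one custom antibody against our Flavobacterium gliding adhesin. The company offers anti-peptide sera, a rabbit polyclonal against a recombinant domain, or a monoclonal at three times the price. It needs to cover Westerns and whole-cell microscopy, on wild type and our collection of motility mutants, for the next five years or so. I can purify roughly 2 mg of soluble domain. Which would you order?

I would order the rabbit polyclonal against your recombinant domain. It will recognize several epitopes, giving you the best chance of seeing both denatured protein on Westerns and native adhesin on cells. Anti-peptide sera often blot well but fail on intact cells, and a monoclonal may work in only one application or lose its epitope in a mutant.

Supply should not be a problem. A rabbit typically yields 50 ml or more of serum, and even five 10 ml blots a week at 1:2,000 use under 7 ml in five years.

Here is how I would set up the order:

- Use two rabbits if you can, since responses vary. Companies commonly want 0.5 to 1 mg per animal, so confirm the amount and plan another prep for affinity purification.
- Check that the domain is likely to be exposed, is retained in any truncation mutants, and has no close match in your strain's other adhesins.
- Send clean, unaggregated protein at about 1 mg/ml in PBS, with any large fusion tag removed.
- Screen preimmune sera on your cells and lysates before choosing animals, because rabbits often already have antibacterial antibodies.
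- Try the test bleeds in both applications while there is still time for another boost.

Start around 1:2,000 for Westerns and 1:200 for microscopy, with an adhesin deletion strain as your negative control. If there is background, adsorb the serum against that strain, then affinity purify if needed. Keep each rabbit's serum separate, in aliquots at minus 80 °C, ideally split between two freezers.

Bear in mind that many motility mutants also disrupt type IX secretion, so a Western band with no surface staining can be a real result. A known secretion mutant that still makes the adhesin is an excellent control for cell integrity. A mutation in the adhesin itself might instead alter its fold and hide epitopes, even from a polyclonal, so check whether proteinase K digests it on intact, unfixed cells before calling that a secretion defect.

The monoclonal earns its price only if you need one defined epitope or unlimited supply for distribution. I would choose peptides only if close paralogs leave you no distinctive domain.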